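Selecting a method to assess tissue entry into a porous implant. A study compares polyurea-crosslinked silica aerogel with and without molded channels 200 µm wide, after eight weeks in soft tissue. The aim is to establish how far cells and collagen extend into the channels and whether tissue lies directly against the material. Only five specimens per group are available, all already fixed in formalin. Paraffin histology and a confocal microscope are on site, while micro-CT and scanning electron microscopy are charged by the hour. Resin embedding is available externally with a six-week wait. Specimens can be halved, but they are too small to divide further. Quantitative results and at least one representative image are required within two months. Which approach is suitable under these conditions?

Use paraffin histology on one half of each specimen, keeping the other in 70% ethanol as a reserve. It shows cells, collagen and the interface together, whereas micro-CT cannot identify cells, electron microscopy shows only exposed surfaces, and confocal imaging has limited depth.

Halve the specimens parallel to the channels so that sections follow their length. Process one half from each group this week, since the aerogel may crumble or detach. Cut at 5 µm onto egg albumin-coated glass slides, at three to five levels about 100 µm apart, and stain neighboring sections with H&E and picrosirius red. This aerogel readily lifts off charged, silane and poly-L-lysine slides early in staining, and may take the channel contents with it. Albumin can hold it through H&E, but picrosirius red is less certain, so check trial sections for both stains before dewaxing and after coverslipping.

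Measure the deepest cells and collagen from each channel mouth, using only channels whose opening and course are visible. Also measure the percentage of intact perimeter in direct tissue contact in both groups. Average within each specimen, so that n is five, and photograph one near the median.

Paraffin shrinkage can open false gaps, so record empty clefts with matching edges separately. If contact remains ambiguous, stain the reserve cut faces with DAPI and eosin and image them wet on the confocal, with an unstained autofluorescence check.

Resin is better if the trial sections lose the implant or channel contents even on albumin. Book a provisional slot now and decide within a week, because the wait leaves only about two weeks to spare.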